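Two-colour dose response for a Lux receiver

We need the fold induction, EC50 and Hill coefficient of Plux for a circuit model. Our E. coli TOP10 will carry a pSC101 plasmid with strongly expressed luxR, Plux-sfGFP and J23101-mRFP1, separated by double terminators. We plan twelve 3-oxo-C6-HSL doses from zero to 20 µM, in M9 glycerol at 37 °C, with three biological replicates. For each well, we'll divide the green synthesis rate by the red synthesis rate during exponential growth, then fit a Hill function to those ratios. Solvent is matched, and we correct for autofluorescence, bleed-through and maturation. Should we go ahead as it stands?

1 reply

With plenty of LuxR, the midpoint will probably be in the low nanomolar range, but twelve doses on the usual logarithmic spacing can cover that and still reach 20 µM. Lactone hydrolysis should be modest over a few hours near neutral pH, and the double terminators make readthrough into the red gene unlikely. TOP10 needs leucine, so I take it your M9 already includes that or casamino acids.

The harder question is whether red means the same thing at every dose. J23101 is unregulated, but its output depends on available polymerase and ribosomes. As Plux switches on, sfGFP draws on those, so red synthesis may fall just as green rises. Low copy number helps, though a fully induced Plux with a strong ribosome binding site can still be a noticeable load in minimal medium, especially alongside abundant LuxR. Your optical and maturation corrections won't remove this, because it would be a real change in expression.

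Division helps if both reporters are squeezed equally and you want only relative promoter activity. They need not be, however, and a circuit model usually needs the actual output. For illustration, if red falls by 30% at saturation, the ratio overstates the fold change in green synthesis by about 43%. If that fall tracks green output, the apparent EC50 also rises, by the same factor for a Hill coefficient of one. The curve can remain a perfect Hill function with the same coefficient, so a good fit would give no warning.

I'd run the plates as planned but hold off on fitting the ratios. First plot red synthesis per OD against dose, alongside growth rate, using the readings you'll already have. If red is flat, use the ratios. If it trends with dose, fit green synthesis per OD, scaled to red from that replicate's uninduced wells. A shifting reference is a plausible risk rather than a certainty on pSC101, and I'm fairly sure this check will expose any shift large enough to affect your model.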